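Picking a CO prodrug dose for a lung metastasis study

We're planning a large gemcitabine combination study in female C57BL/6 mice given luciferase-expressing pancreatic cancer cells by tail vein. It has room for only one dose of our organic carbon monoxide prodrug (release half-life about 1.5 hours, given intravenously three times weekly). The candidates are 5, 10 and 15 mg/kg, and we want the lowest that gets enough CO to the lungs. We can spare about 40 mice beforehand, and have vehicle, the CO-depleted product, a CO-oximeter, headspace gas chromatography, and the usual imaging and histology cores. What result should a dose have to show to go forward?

It depends on which of your measurements actually follows CO activity at the tumour cells. Carboxyhaemoglobin is the tempting one, so check the scale. Assuming a molecular weight near 500 and one CO per molecule, 10 mg/kg supplies 20 µmol/kg against roughly 700 µmol/kg of blood haem. That is 3% saturation if delivered all at once. With slow release and rapid exhalation, the peak rise could be under one percentage point, so your oximeter may not separate the doses. It also reports CO held by haemoglobin, and would miss prodrug releasing inside tissue.

Headspace chromatography on lung sounds closer, but it liberates CO from every haem in the sample, and retained blood can dominate the signal. Perfusion reduces that contribution while allowing some tissue CO to escape. More fundamentally, you have given no lung concentration known to be sufficient. Even a clean increase would not tell you whether the response had started or already levelled off, so any pass mark would be arbitrary.

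Tumour burden avoids that gap, and forty mice can just support measuring it. Could luciferase mislead you? Light output depends on oxygen, ATP and substrate delivery, but these small CO loads are unlikely to distort it much if you image before dosing, and histology provides an independent measure. The scaffold might have activity of its own, which your depleted product can test.

I would run five tumour-bearing groups of eight: vehicle, depleted product matched to the highest dose, and the three candidates, using the intended schedule without gemcitabine. Advance the lowest well-tolerated dose that reduces lung burden against both controls by a margin fixed beforehand, say half, with blinded histology agreeing and higher doses broadly supporting the effect. If none passes, you have not yet established an adequate dose. I am fairly confident in that criterion, though tail-vein burdens vary enough that eight mice per group may not distinguish neighbouring doses.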